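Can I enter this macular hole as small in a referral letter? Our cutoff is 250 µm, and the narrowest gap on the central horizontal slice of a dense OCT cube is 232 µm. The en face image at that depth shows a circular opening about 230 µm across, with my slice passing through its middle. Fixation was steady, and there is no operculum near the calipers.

Yes, you can enter it as small. Horizontal readings run low when an oval hole is widest in another direction, or when the slices miss its center, and a value just below a cutoff then often belongs in the next group. Your en face image shows a circle with the slice through its middle, so every meridian would give essentially the same waist. No correction or extra scan is needed. Write that the minimum linear diameter is 232 µm on a dense horizontal volume, and send the referral as usual.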